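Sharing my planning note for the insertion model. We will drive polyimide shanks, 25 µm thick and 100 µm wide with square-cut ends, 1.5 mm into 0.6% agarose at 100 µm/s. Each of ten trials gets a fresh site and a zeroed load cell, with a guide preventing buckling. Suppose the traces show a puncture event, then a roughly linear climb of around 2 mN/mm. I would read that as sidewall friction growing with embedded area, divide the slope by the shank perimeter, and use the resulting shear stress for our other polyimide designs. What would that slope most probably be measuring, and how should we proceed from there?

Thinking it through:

The perimeter is 250 µm, so a slope of 2 mN/mm implies a sidewall stress of 8 kPa. Agarose at 0.6% has a modulus of order 10 kPa and fails at modest strain. Sustained sliding at 8 kPa would require a wet, smooth interface to carry a stress comparable to or above the strength of the gel. Even with 10 kPa of clamping pressure and a generous friction coefficient of 0.1, friction supplies only 0.25 mN/mm. It is unlikely to explain most of the climb.

Buoyancy contributes tens of nanonewtons per millimetre and the meniscus about 20 µN, so neither matters. Drift should not repeatedly produce 3 mN in fifteen seconds. Guide rubbing is more credible, since a shank this thin bows at millinewton loads over a couple of millimetres, but that would mainly amplify a load already growing elsewhere.

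That leaves the tip. A square end can trap gel and push it forward, squeezing out water and building a compacted plug. As more material collects, the plug engages more surrounding network, so resistance can increase with distance and mimic friction, though results differ between labs on how much a blunt tip steepens the climb. Three millinewtons over the bare end would be about 1.2 MPa, far beyond what intact gel supports, which suggests a densified, enlarged obstruction, possibly with some guide drag added.

The slope most probably reflects gel accumulating and compacting ahead of the tip. That mechanism is tentative, while rejection of the 8 kPa friction value is much firmer. It should not be transferred to other designs. Instead, compare sharpened and square ends of identical section in the same guide, and include a partial withdrawal and readvance in each trial. A tip load should change with sharpening and vanish until the previous depth is approached, while the remaining sliding force gives an upper estimate of sidewall friction.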